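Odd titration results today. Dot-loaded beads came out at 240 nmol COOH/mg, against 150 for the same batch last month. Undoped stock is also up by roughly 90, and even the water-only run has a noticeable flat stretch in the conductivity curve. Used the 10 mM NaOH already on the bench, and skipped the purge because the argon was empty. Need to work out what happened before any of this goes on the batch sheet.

This is most likely carbonate, from CO2 absorbed by the bench NaOH and from the unpurged water. Both bead samples rose by about 90 nmol/mg, and the water alone shows a flat stretch, so the extra weak acid is coming from the titration itself. Today's 240 stays off the batch sheet.

First I'll convert the blank's flat stretch to nmol of NaOH and divide by the bead mass per run. If that gives roughly 90 nmol/mg, the offset is accounted for, assuming similar masses and volumes throughout. That is only a diagnostic, because CO2 uptake varies too much with time and stirring for me to report a corrected value. The old base may also have lost effective strength, which would inflate the results further.

For the repeat, I'll make 10 mM NaOH from a fresh volumetric concentrate in boiled, cooled deionized water, standardize it against dried potassium hydrogen phthalate, and keep it tightly capped or under a soda lime trap. Nitrogen will do just as well as argon. I'll acidify the sample to about pH 3 to 3.5 first so that the CO2 comes out, purge for 15 to 20 minutes, and keep a gentle blanket over it while titrating.

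Blanks come before any more beads. Fresh base into purged, acidified water should give a sharp V with almost no flat region. Old base into purged water will then show the bottle's contribution, and fresh base into unpurged water will show what skipping the purge did. If even the clean blank has a plateau, I'll change the water and HCl and clean the vessel and probe.

Once the blank is clean, I'll run undoped and dot-loaded beads in triplicate, expecting the latter near 150. If they stay high, I'll wash them until the supernatant conductivity is steady and recheck the solids content. The batch sheet gets the blank-corrected repeat with the NaOH titre, and today's runs stay in the notebook marked as invalid.

I'll label the entry as total titratable COOH, since it can overstate coupling capacity. Oleate-capped dots can collect at the bead surface, where they probably block carboxyls while their ligands add to the titration. If the sheet needs a capacity too, I'll measure it on the loaded beads by coupling the cleavable reporter N-APPA, washing, releasing with TCEP and reading the supernatant at 343 nm.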